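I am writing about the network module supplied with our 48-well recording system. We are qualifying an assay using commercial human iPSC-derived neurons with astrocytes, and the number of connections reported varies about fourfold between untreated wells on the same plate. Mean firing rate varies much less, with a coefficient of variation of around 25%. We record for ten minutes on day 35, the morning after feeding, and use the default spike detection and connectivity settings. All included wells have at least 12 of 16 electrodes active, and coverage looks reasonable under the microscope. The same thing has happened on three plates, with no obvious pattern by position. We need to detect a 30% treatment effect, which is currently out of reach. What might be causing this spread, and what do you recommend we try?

The likeliest cause is the connection count itself. It counts pairs crossing a threshold, so modest differences in synchronised bursting can move many pairs across at once. On 16 electrodes it mostly measures synchrony, and I would replace it as your primary endpoint with a continuous measure, such as the mean spike time tiling coefficient with a 20 to 50 ms window.

Electrode number adds to the spread. Twelve active electrodes give 66 possible pairs and sixteen give 120, nearly a twofold difference already. Divide by the available pairs if you keep the count. Ten minutes may also capture too few network bursts for a stable estimate. Finally, wells can differ in real network maturity or clumping despite similar firing rates.

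Your existing files should separate these. Plot connections against available pairs and network burst rate, then compare the first and second five minutes of each well. Poor agreement points to short sampling or settling, so equilibrate for 15 to 20 minutes at 37 °C with 5% CO2 and record for 30. If the halves agree, shift the connectivity threshold slightly. Large changes in count implicate the metric. Check raw traces from the extreme wells too, since noise affects spike detection.

If stable differences in bursting remain, record weekly through about day 56 and assay once they plateau. Remixing the cell suspension frequently during plating and fixing the interval after feeding also help.

The biggest gain will probably come from using each well as its own control. Record a baseline, dose, and compare the log ratio with vehicle wells, balancing groups on baseline activity. For a 30% decrease at 80% power and 5% significance, allow roughly 8 to 12 wells per group if that ratio has a 25% coefficient of variation, versus 30 to 45 at 50%.

Qualify the assay on three independent platings, with 20 µM CNQX plus 50 µM D-AP5 as a positive control. If synchrony stays too variable, try network burst frequency.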